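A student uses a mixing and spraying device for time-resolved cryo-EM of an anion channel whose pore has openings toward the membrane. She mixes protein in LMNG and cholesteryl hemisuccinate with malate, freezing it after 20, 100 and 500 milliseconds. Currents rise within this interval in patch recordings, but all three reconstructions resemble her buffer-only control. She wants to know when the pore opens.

Question 1. Why might longer delays or more malate still reveal nothing?

Answer. Cholesteryl hemisuccinate (CHS) was present before mixing and remains concentrated in the micelles afterward. With its sterol in a lateral opening, its succinate can occupy malate's binding residues and apparently stabilize a lipid-plugged pore. Every time point could therefore show the same inhibited protein.

Question 2. What should she change first, and how should she analyze it?

Answer. She should exclude CHS from the entire purification, including solubilization, then repeat a long delay alongside the buffer control. Both datasets need equally thorough classification on the pore and lateral openings, without imposed symmetry. She should count plugged and unplugged particles, because backbone overlays can miss the difference. If malate shifts those populations, she can fill in the time course.

Question 3. When should she blame the absent membrane or voltage?

Answer. Those become the next suspects if removing CHS changes nothing. Competition has been inferred for only one channel, so she must test it in hers. Even an unplugged pore would not prove conduction.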